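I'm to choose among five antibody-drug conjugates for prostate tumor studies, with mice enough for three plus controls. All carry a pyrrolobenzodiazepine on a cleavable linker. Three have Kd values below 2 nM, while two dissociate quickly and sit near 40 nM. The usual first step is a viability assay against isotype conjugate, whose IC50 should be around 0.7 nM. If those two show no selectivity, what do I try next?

What strikes me is that my supposed zero is a potent treatment. If the comparator uses up the available response, even an effective agent has nothing left to add. HIV researchers face this when a drug given to rouse latent virus lowers the eventual RNA signal by itself, perhaps by desensitizing cells. An antibody's contribution on top may then be invisible.

In my plates the response is used up by untargeted killing, probably from pinocytosis or shed payload. At 0.7 nM, a 40 nM binder has occupancy of 0.7/40.7, under 2%. I'd be tempted to give all three places to the tight binders on the strength of an uninformative negative.

That could lose the best drug, since a moderate binder that looks like isotype in culture can come first in vivo. So I'll check internalization and specific binding of the conjugates, titrating well above Kd, and pick three that pass, spanning the affinities. They and the isotype will go into xenografts at equal loading and molar dose, with threefold reductions until they separate. First-week exposure can look identical, so I'll sample blood for at least three weeks and wait six to seven for regrowth before deciding.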